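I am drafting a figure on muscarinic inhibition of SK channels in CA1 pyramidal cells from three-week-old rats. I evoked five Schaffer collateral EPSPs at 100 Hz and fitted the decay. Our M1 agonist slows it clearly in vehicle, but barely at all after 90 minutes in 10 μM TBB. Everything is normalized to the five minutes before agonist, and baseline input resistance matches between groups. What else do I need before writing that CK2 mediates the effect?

Your reference period begins after 90 minutes in TBB. That drug can stretch decay substantially without altering input resistance, and does so even in apamin. Your treated EPSPs may therefore have started near a ceiling, invisible after normalization, while the agonist went on suppressing SK.

First, plot baseline decay in milliseconds for both groups. Findings differ among labs, so also apply TBB for 20–30 minutes to fresh cells already in apamin. Any further slowing makes your apparent block inconclusive.

The deciding experiment is a perforated-patch measurement of apamin-sensitive current. In 1 μM TTX and 10 μM XE-991, hold at −50 mV and evoke tails with 100 ms steps to +10 mV. Record before agonist, during agonist and finally in 100 nM apamin. The fraction left is (I_agonist − I_apamin)/(I_baseline − I_apamin).

Compare vehicle, TBB and 10 μM TMCB with confidence intervals, including a 100 nM Go6976 group because PKC could be responsible. Claim CK2 involvement if both its inhibitors move the fraction toward 1. A negative result still leaves partial or spine-specific regulation possible.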